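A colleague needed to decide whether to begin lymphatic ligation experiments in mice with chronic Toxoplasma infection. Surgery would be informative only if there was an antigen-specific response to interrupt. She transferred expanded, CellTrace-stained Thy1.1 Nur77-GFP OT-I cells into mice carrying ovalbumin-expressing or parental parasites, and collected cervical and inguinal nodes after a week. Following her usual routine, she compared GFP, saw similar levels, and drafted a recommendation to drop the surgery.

Her recommendation is premature. Under these conditions, the reporter can look the same in both infections while antigen raises the fully divided-out share of donors severalfold. The reason is unsettled and the evidence comes from one model, but GFP that does not separate her groups cannot establish absence of recognition.

She should reopen the violet channel. After gating donors on Thy1.1, she should use unstained host CD8 cells to mark complete dilution and calculate the percentage of donors in that gate. For each node type, she should subtract the parental group's mean from the ovalbumin group's mean, then repeat the experiment and treat each run as a block. A consistent excess means there is a response to study. Dye-negative donors accumulating only in antigen-bearing brains would support it.

The inguinal result also bears on the surgery. Those nodes can be just as positive despite little parasite DNA outside the brain, so they need their own parental comparison. Before attributing cervical responses to drainage, she should harvest earlier or block egress after homing.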